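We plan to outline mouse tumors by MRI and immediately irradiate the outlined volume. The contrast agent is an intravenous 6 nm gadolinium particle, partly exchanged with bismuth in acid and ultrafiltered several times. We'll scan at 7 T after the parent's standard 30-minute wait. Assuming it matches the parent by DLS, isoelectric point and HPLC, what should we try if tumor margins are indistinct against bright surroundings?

Best answer: Your contrast depends on background washing out, and you're assuming the washout rate survives remanufacture. That is fragile for anything sized near the kidney's sieve, where a little more diameter means much slower escape from blood.

The exchange and filtration probably leave you short of the smallest particles. DLS mostly reports the big ones and can read the same after a 1–2 nm increase. Bright surroundings could therefore be agent that is still circulating. Injecting more wouldn't cure that, and you could draw too large a target and irradiate sensitized normal tissue.

Treat the derivative's kinetics as unknown despite the matching characterization. Check its diameter against the parent's by Taylor dispersion, then build a fresh time course for both at your intended dose. Start with 30 minutes, 1, 4 and 24 hours and day 7, with three or more mice apiece. Measure metals directly in blood, tumor, surrounding tissue, kidney, liver and spleen. Serial MRI can fill gaps, but brightness also depends on gadolinium per particle, which you've changed. Scan and irradiate in the window after blood and background fall and before the tumor loses its load.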